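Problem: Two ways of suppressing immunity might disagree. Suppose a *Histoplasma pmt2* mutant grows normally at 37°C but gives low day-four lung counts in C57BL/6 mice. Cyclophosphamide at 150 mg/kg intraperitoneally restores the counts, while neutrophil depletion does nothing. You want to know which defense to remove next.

Suspect body heat first. Mice near 38°C nightly, where this mutant barely grows on agar, and cyclophosphamide cools them by about 1°C. Cooling probably explains the rescue, although broader immunosuppression could too.

A 37°C control misses this. Spot parent, mutant and complemented strains at probe-verified 37 and 38°C. Record core temperatures day and night in drug and vehicle groups, before and during infection. With a mutant-specific failure at 38°C that complementation corrects, report probable restriction by body heat and postpone further depletions.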